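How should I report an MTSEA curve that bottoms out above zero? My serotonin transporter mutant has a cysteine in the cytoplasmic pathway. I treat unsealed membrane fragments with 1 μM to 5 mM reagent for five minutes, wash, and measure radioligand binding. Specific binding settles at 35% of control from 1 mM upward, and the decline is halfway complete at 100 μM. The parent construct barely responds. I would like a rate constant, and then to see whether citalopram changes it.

You can fit the curve as it stands and report a partial effect.

Incomplete inhibition at a cytoplasmic cysteine is suspect when the reagent is applied to cells. There the plasma membrane can keep even millimolar MTSEA from modifying its target, and you must raise detergent until inhibition stops increasing while checking that binding survives. You are using unsealed fragments, whose cytoplasmic face is already exposed. A detergent titration is unnecessary, and your plateau shows that reagent is not limiting either.

1. Subtract nonspecific binding and normalize to membranes carried through the same incubation and washes without MTSEA.

2. Fit the remaining binding to B = P + (1 − P) × exp(−kCt), where C is molar MTSEA and t is in seconds. Let the plateau P float, because forcing it to zero would distort the rate. Yours should be near 0.35.

3. Check the fit using k = ln(2)/(t × IC50), taking IC50 as the midpoint of the decline. Your numbers give 0.693/(300 s × 0.0001 M), or about 23 M⁻¹ s⁻¹.

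4. Show the parent curve alongside the mutant. Its weak response across the same range indicates that background modification contributes little.

5. Repeat the curve with citalopram present only during MTSEA treatment. Wash all samples into the same binding buffer. Include membranes given citalopram without MTSEA to verify washout, since leftover drug would compete with your radioligand.

6. Divide the rate with citalopram by the rate without it. For equal exposure times, a doubled IC50 means a halved rate. Slower modification would suggest that the drug favors a more closed cytoplasmic pathway.

In the write-up, say that modification reduces binding by about 65% at your radioligand concentration. Avoid concluding that the residue touches the ligand, because modification can alter binding from a distance.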